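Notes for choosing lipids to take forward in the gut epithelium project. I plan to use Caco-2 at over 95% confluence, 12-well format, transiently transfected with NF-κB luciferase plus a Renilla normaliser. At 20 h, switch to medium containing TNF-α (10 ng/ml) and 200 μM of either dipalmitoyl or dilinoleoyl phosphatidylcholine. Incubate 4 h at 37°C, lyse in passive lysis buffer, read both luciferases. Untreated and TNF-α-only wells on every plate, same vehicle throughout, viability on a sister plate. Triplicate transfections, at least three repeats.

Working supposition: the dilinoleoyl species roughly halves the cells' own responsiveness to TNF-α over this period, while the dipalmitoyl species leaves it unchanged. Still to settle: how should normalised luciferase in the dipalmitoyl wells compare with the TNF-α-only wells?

Your supposition fixes the cells' responsiveness, so the dipalmitoyl wells could differ only if the lipid changed how much active TNF-α reaches them or altered the readout.

Because you add the two together, sequestration is worth considering. TNF-α at 10 ng/ml is only about 0.2 nM trimer, so lipid is in roughly millionfold molar excess and capacity would be no obstacle. What matters is affinity. Phosphatidylcholine presents a neutral, strongly hydrated surface that binds most soluble proteins poorly, and TNF-α's membrane insertion is favoured by acidic conditions that you won't have. Dipalmitoyl bilayers are also still below their main transition, about 41°C, at your incubation temperature, and offer little opportunity for insertion. Since 10 ng/ml is usually toward the top of the dose response, the lipid would probably have to remove well over half the cytokine to cause a convincing drop. That is unlikely, particularly if serum or albumin is present.

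The same high transition temperature means that dipalmitoyl phosphatidylcholine can disperse poorly and settle on the monolayer. Loose lipid particles would hardly seal the cells off from a small soluble protein for four hours, though. After the usual rinse, little should carry into the lysis buffer to affect either luciferase. Preparing the dispersion above 41°C and cooling it before adding TNF-α will keep dosing consistent, and the raw Renilla values will reveal any unexpected shift in the normaliser.

I would expect normalised luciferase in the dipalmitoyl wells to be about the same as in the TNF-α-only wells, close to 100% of that response, with both above the untreated baseline. On your supposition, the dilinoleoyl wells should show roughly half the induction above baseline. The design suits that comparison, and the dipalmitoyl species should serve as your inactive comparator.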